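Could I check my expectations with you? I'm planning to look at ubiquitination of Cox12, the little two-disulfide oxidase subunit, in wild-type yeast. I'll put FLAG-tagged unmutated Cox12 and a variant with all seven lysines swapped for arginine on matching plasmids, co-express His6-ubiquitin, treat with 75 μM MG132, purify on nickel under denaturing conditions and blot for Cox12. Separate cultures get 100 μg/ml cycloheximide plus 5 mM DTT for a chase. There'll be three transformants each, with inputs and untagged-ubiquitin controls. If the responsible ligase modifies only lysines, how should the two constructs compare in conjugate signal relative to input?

The obvious expectation is that unmutated Cox12 gives a ladder or smear in the nickel eluate and the arginine variant gives much less relative to its input. Denaturing purification strips away binding partners, so Cox12 signal that depends on His6-ubiquitin should represent ubiquitin covalently attached to it.

What gives me pause is that seven substitutions are a lot for a protein of about 80 residues. Could the variant just be misfolded or badly imported? Arginine keeps the positive charge, and the four cysteines that form the disulfides are untouched, as are the hydrophobic residues Mia40 recognises, so a gross defect isn't especially likely. And which way would one push? Unfolded Cox12 stranded in the cytosol is more exposed to the ubiquitination machinery, so a defect would tend to raise the signal wherever there was still a site to modify. It wouldn't readily explain a loss, and no amount of misfolding lets a lysine-specific ligase modify arginine. If the variant were simply less abundant, your input normalisation would account for that.

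The variant needn't be completely blank, since a standard FLAG tag has two lysines of its own that could carry some residual signal. The untagged-ubiquitin lanes will show how much is just sticking to the resin.

The chase also largely removes any folding difference, because DTT hinders disulfide formation in both proteins. If ubiquitination drives their turnover, the unmutated protein should disappear faster and the variant should persist longer.

So the obvious reading holds. Across your three transformants, expect clear conjugates from unmutated Cox12 and a much lower conjugate-to-input ratio for the variant, possibly near background, reflecting the loss of its attachment sites.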